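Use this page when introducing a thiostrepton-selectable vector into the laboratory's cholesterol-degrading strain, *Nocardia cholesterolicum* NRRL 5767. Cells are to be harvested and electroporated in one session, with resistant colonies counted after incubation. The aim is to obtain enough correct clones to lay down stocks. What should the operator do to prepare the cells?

1. Grow 100 mL in brain heart infusion plus 1% glycine and 0.25% Tween 80. Stop at roughly OD600 1.2 to keep the growth stage consistent.
2. Pellet the cells at 15 °C and 2,400 × g for 10 minutes to remove the medium.
3. **Wash at room temperature, three times with deionized water and once with 10% glycerol.** Do not chill these bottles out of habit. Cells washed this way produce many more transformants than ice-cold preparations, which produce very few. Other procedural differences may play a part, as the temperatures have not been directly compared.
4. Resuspend in 0.75 mL of 10% glycerol, transfer to ice and use at once. The better yield is known for fresh cells.
5. Pulse with several micrograms of vector, alongside a no-DNA control to expose background growth. Tens of colonies is a normal return.
6. Disregard how smooth the suspension looks. Experience is that room-temperature cells clump less, but the effect of clumps on yield is untested. Verify colonies by PCR and stock the positives.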